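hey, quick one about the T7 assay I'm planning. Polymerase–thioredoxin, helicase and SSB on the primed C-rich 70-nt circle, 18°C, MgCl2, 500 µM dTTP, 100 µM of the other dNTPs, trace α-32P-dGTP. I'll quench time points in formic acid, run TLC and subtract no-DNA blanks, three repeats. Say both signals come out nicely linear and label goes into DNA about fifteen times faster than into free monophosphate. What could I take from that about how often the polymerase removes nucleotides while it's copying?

Your free dGMP should report nucleotides that were incorporated and then excised, so I'd first ask whether anything else could supply it. The helicase can hydrolyse dGTP, but it prefers your abundant dTTP and would produce dGDP, which a suitable TLC system separates from dGMP. The blanks cover DNA-independent breakdown. Idling on stalled templates could contribute, although sustained linear synthesis argues against a reaction that has run out and is merely turning over its ends.

You're also watching only G, whose excision could differ from that of other bases. However, G makes up a large share of the product from a C-rich template, and both signals come from the same pool, so specific activity cancels. Base preferences could shift the overall average, but they would have to be extreme to change its order of magnitude.

I'd take it that about one G is removed per fifteen retained, or one in sixteen incorporation events, roughly 6%, averaged over the reaction under these conditions. That's far above plausible misincorporation rates, so nearly all the excised nucleotides must have been correctly paired. It doesn't tell you whether removals happen singly or in bursts. Exonuclease-deficient polymerase would confirm the source by largely abolishing the dGMP signal.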